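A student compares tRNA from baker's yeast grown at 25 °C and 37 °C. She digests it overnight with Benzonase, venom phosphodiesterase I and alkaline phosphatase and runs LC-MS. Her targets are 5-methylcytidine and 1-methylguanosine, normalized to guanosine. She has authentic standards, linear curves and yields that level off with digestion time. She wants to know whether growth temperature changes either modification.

Question 1: When can this digestion hide a modification in a heavier product?

Answer: It can release mnm5s2U and its seleno and geranyl relatives partly as unidentified products 154 Da heavier, so counting only free nucleoside underestimates them.

Question 2: Does that concern her targets?

Answer: No. Both lie outside that family. The evidence is limited, but the product was not seen for other modified or canonical nucleosides.

Question 3: How should she proceed?

Answer: She should convert each area using its own standard curve, divide by the guanosine amount, and compare biological replicates between temperatures.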